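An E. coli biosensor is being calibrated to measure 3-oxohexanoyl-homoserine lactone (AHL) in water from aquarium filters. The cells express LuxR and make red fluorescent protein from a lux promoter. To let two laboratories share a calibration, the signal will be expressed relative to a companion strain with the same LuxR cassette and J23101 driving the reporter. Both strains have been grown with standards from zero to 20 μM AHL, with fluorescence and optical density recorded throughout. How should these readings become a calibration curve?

Start with how the signal is made. Each cell produces reporter at a rate proportional to its promoter activity p. With background-subtracted fluorescence F and optical density OD, a stable reporter in steady growth gives dF/dt = k × p × OD. Here k collects plasmid copy number, translation, maturation and instrument gain. Therefore:

S = (dF/dt)/OD = k × p

Dividing one strain's S by another's cancels k, provided they share the backbone, reporter, ribosome binding site and promoter–reporter junction. Sharing the LuxR cassette also matches its burden.

The ratio is a useful unit only if the reference activity stays fixed. However, LuxR and AHL together can repress J23101. If the fraction lost at concentration c is r(c), then:

S_ref(c) = S_ref(0) × [1 − r(c)]

Dividing by the companion at the same concentration thus gives:

S_sensor(c)/S_ref(c) = [S_sensor(c)/S_ref(0)] × 1/[1 − r(c)]

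The last factor is an error, and it survives because the repression is promoter-specific. It can exceed one from 10 nM to 1 μM and reach four or five near 20 μM, so it changes the curve's shape as well as its height. Removing it gives the procedure.

1. Subtract backgrounds and average S over exponential growth for every culture.
2. Take S_ref(0) from the companion given only solvent. Filter water may contain AHL, so keep it out of this culture too.
3. Calculate Relative Promoter Units as RPU(c) = S_sensor(c)/S_ref(0), with that one denominator for all standards and samples in the run.
4. Use the dosed companions only to estimate r(c) = 1 − S_ref(c)/S_ref(0).
5. Report that the reference had LuxR and no AHL.

Evidence for the repression is limited and its mechanism is unknown, so check it locally. It is specific if AHL lowers J23101 only when LuxR is present, while a PlacIQ control holds steady. If both promoters fall, suspect a global effect.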